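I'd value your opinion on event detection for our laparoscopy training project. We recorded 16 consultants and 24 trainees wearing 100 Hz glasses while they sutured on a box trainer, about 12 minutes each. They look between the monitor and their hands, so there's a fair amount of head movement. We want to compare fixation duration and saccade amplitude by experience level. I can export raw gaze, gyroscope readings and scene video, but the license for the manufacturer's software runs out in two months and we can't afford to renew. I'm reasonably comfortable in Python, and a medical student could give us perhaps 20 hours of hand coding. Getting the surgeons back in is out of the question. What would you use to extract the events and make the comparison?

I'd use a head-compensated velocity detector in Python, validated against your student's coding. First, while the license works, export everything, including timestamps, validity flags, calibration data and the manufacturer's events for comparison.

When the head turns during a fixation, the eyes counter-rotate, which ordinary detectors can mistake for a saccade. Convert gaze to direction vectors, align the gyroscope's clock and axes, subtract its bias, and rotate gaze into world coordinates. Velocity should then approach zero when someone watches one spot while turning their head.

Start with light smoothing over 50 ms, a threshold of 30 to 50 degrees per second, and a minimum fixation of 80 ms. Saccades below about one degree will be unreliable. If following the instruments produces much pursuit, try REMoDNaV on the compensated signal. If the gyroscope proves unusable, estimate head rotation from the scene video.

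Have the student label about 45 seconds per surgeon, blind to experience, and double-code some yourself. Tune on half the surgeons and test on the rest, checking that errors are similar between groups.

Compare log durations and amplitudes using mixed models with a random intercept per surgeon. Separate saccades within the monitor from shifts between monitor and hands, since trainees who look down more would otherwise seem to scan more widely. Report data loss by group, and check that conclusions survive different thresholds.

At 100 Hz, a brief gap can truncate or remove a saccade, so the group with more loss may seem to make smaller ones. If loss differs, even at low levels or because trainees look down more, also report the models with each surgeon's percentage of invalid samples as a continuous covariate. A difference that doesn't survive may be real, but can't be separated from tracking quality.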